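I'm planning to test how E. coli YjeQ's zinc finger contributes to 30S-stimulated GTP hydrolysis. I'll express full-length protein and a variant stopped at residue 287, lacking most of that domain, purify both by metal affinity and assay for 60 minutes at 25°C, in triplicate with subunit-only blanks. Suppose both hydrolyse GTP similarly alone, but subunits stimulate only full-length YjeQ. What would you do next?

YjeQ has an N-terminal OB fold, a central GTPase domain and a C-terminal zinc-binding domain. Alone it turns over GTP slowly, and docking on the 30S subunit speeds that up considerably. Stimulation therefore needs a working catalytic site, binding to the subunit, and some way for that contact to reach the active site.

My first thought with a deletion this size is whether the remaining protein has simply unfolded. But hydrolysis requires a folded GTPase domain, and your variant matches the full-length rate at the same temperature and over the same hour in which it fails to respond to subunits. If much of it were unfolded, that basal rate would have fallen too. So I'd take the result as showing that the zinc-finger region is dispensable for basal hydrolysis and needed for stimulation under these conditions.

That leaves two explanations to separate: either the variant no longer binds the subunit, or it binds and isn't activated. I'd measure binding next. Incubate each protein at a few micromolar with 30S subunits and GMP-PNP, which favours the bound state, then pellet through a sucrose cushion and compare YjeQ in the pellets on a gel. Normalise to the ribosomal proteins, and include each YjeQ without subunits to show the background.

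Alongside that, I'd titrate subunits in the GTPase assay, keeping your matched blanks and staying within the linear part of the reaction. If the variant co-pellets poorly and regains some stimulation at high subunit concentrations, the domain mainly supplies binding affinity. If it co-pellets as well as full-length protein but stays at its basal rate, the domain couples docking to hydrolysis. If it neither binds nor responds at any concentration, it is needed for docking, and a further role in activation remains open.

That result would tell you whether to aim point mutations at the RNA-facing surface or at the interface with the GTPase domain.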